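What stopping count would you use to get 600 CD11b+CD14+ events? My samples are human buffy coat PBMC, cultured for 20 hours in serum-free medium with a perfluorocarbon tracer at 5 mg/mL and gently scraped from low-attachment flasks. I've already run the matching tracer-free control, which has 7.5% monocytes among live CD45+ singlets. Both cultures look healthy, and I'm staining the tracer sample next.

Most people would calculate 600 / 0.075 = 8,000 live events and double it. However, overnight perfluorocarbon labeling can leave just 5–12% of the control monocyte frequency, even in healthy, carefully scraped cultures.

Allow 600 / (0.075 × 0.05) = 160,000 live events, and stop at 600 monocytes. Divide 160,000 by viability and by your staining and gating yield to get the number to stain.

The factor is provisional, so verify it with paired cultures from several donors. Compare absolute monocyte yields too, since viability won't reveal missing cells.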